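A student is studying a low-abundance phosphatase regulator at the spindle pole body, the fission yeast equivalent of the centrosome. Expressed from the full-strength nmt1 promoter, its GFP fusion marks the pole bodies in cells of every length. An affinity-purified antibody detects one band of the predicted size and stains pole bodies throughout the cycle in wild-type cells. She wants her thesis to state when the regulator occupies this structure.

**Question 1. What do the two results establish about native timing?**

They leave it open. Overproduction can keep a transient protein at the pole body. Separately, an antibody can bind a permanent coiled-coil component, which may share the target's blot band even after affinity purification. Both faults produce constant staining, so neither result validates the other. Cross-reaction is a possibility with little direct evidence behind it, and she can test it by staining null or depleted cells.

**Question 2. What experiment should she do?**

She should film the protein tagged at its own locus. She flanks codon-optimized mNeonGreen and a resistance cassette with the final 500–700 coding base pairs, omitting the stop codon, and 500–700 downstream base pairs. She adds no promoter to the fusion, transforms the linear construct, and verifies replacement by genomic PCR. A weak signal calls for two mNeonGreen copies with a flexible linker, encoded differently to limit recombination. A stronger promoter would recreate the problem.

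She then coexpresses red tubulin and films log-phase cells in low-fluorescence medium with minimal illumination. Spinning-disk stacks every 15 seconds, with slices 0.3 µm apart spanning the cell, are a starting point to adjust for yeast. Recording must begin before mitosis to catch early arrival.

**Question 3. How should she analyze and check the movies?**

She sets time zero at interphase microtubule breakdown and records each appearance or disappearance, t, along with anaphase onset, A, and cytokinesis, C. Because cells divide at different speeds, she uses t/A before anaphase and (t−A)/(C−A) afterward, reporting means, standard deviations and cell numbers. Negative values precede mitosis.

Growth, morphology and mitotic duration should match the parent, and the positive fraction of unsynchronized cells should approximate the fraction of the cycle occupied. She should favor a healthy knock-in over the earlier results, but describe the regulator as "not detectable" at dark stages, since faint pools can be missed and tags can alter targeting.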